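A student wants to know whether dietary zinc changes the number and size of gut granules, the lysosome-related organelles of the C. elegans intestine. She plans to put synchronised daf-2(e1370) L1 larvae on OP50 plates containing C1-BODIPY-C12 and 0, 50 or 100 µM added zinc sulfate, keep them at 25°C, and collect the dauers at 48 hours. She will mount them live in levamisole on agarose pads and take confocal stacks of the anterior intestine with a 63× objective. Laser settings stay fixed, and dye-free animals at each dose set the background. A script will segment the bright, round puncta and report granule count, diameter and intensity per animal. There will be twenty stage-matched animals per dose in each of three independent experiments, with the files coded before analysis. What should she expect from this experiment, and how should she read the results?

Bright, round puncta should be plentiful, but many are unlikely to be gut granules. C1-BODIPY-C12 is a fatty acid analogue that enters neutral lipid droplets as well as lysosome-related organelles in live worms. At 25°C, daf-2 larvae store abundant fat on their way into dauer, so droplets could dominate the images. The two compartments overlap in size and shape, leaving the script no dependable way to separate them.

Several other concerns are already covered. Fixed settings and coded files limit measurement bias, and stage matching should handle a zinc-induced delay, provided the animals really have completed dauer formation at 48 hours. Dauers do not feed, but they can retain dye eaten earlier. Dye-free animals at each dose account for zinc changing autofluorescence. They cannot, however, reveal which organelle holds the dye.

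That gap matters because animals on added zinc may also differ in feeding before arrest, dye uptake and fat storage. Any of these could shift punctum count, diameter and intensity reproducibly across all three experiments while the granules remained unchanged. Conversely, a real granule response could disappear among unaffected droplets. High zinc can also make granules bilobed, so a roundness filter might reject or split the very organelles that respond. Substantial droplet labelling is very likely, whereas the direction of any zinc effect is hard to predict.

As designed, the results should be read as changes in BODIPY-labelled intestinal structures, with no conclusion specific to gut granules. To answer her question, she should replace the dye with a granule membrane marker such as PGP-2::GFP crossed into daf-2, using marker-free animals for background, and segment the outlined organelles without requiring roundness. The doses and replication can stay, with count and size compared across the three independent experiments.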